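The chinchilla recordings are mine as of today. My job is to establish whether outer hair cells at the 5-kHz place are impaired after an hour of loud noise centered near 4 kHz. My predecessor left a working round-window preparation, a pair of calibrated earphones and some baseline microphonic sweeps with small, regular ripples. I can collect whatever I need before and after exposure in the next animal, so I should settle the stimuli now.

The electrode mostly sees basal cells, so I need to separate out my region. I can saturate it with a suppressor and calculate CM(probe) − CM(probe + suppressor) from complex amplitudes at the probe frequency.

My instinct is to put both tones near 5 kHz. But neighboring cells at the probe's peak are out of step, and little survives summation. At 4 kHz, the expected remainder is about 18 dB down, enough for ripples but expensive to measure.

Raising the suppressor an octave would bring that to about 8 dB down, but then I would be testing the 10-kHz place. So the probe has to move instead. I will suppress at 5 kHz and 55 dB SPL, and probe at 2.38 kHz and 30 dB SPL, one tone per earphone.

I will allow 13 times the single-tone averages per condition and record everything twice. Baselines must clear noise, half the difference between repeats, by 6 dB. Since the supporting evidence is slim, I will also sweep at this ratio and compare losses, by suppressor frequency, with neural threshold shifts.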